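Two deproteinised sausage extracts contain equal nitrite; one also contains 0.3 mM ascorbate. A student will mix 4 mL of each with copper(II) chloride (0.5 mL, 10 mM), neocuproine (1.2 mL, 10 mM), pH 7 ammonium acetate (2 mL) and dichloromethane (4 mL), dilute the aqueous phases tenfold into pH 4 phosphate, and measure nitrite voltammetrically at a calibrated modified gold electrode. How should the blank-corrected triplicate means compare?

Let's first check the clean-up's capacity, because surviving ascorbate could add oxidation current. We have 1.2 μmol of ascorbate, which reduces 2.4 μmol of copper(II), and that copper binds 4.8 μmol of neocuproine. We supply 5 and 12 μmol respectively, so there is about twice what we need. The resulting copper(I) complex is itself oxidisable, but it largely passes into the dichloromethane.

Could we lose nitrite chemically? Copper(II)-neocuproine is a mild oxidant that reacts rapidly with ascorbate but negligibly with nitrite at pH 7. Ascorbate can consume nitrite in acid, but it is gone before we reach pH 4. Any slow nitrous acid loss after that should affect both extracts alike.

We might also lose nitrite as the counterion of the extracted copper complex. For that to matter, this small, well-hydrated ion would have to compete strongly against 10 μmol of reagent chloride, the sausage's own salt and the abundant acetate. Any loss should be minor.

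Both extracts undergo the same dilution, so we should expect the blank-corrected means to agree within experimental scatter, with no appreciable shift from the ascorbate.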